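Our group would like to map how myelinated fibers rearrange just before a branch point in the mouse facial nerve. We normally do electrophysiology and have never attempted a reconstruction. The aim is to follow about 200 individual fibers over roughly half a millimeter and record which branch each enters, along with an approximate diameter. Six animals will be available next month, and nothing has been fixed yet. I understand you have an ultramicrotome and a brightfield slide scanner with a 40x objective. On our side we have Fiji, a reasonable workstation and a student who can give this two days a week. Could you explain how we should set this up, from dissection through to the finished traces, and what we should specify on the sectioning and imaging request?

I'd use serial 1 µm resin sections stained with toluidine blue, and take one nerve through to finished traces before committing the rest. Practice the dissection on a spare carcass now.

Perfuse with 2% paraformaldehyde and 2.5% glutaraldehyde in 0.1 M cacodylate or phosphate buffer. Remove 2 to 3 mm around the fork without stretching it, leaving the branches unequal lengths for identification. Photograph it and fix it straight overnight at 4°C. Postfix in 1% osmium tetroxide for two hours in a fume hood, dehydrate and embed in epoxy. Keep the opposite nerve as a spare.

On the request, specify transverse sections starting from the branch end, with survey sections as the branches converge. Ask for about 600 consecutive sections, beginning while the branches are still separate, cut as ribbons with a histo diamond knife and with every loss logged. Request 40x scans of every section at about 0.25 µm per pixel or finer, with focus points on each section, fixed illumination and lossless export. Check a trial slide first, since the smallest fibers may need an oil objective.

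Align each series as one stack in Fiji's TrakEM2, rigidly first, adding gentle elastic correction only if needed. Sample fibers systematically across the trunk from a random start, so you don't favor large ones, and follow their centers into the branches. If you use seeded filling, which carries a point inside each axon to the next image, trace every section. Many of your axons will be under 4 µm across and easy for the seed to miss, so skipping sections tends to add corrections despite the fewer images. Before skipping any, compare total corrections both ways over the same short stretch. Measure area at five to ten levels on unwarped images and convert to equivalent diameter, using the minor axis for oblique profiles. Have someone independently retrace 20 fibers.

Tracing will be your bottleneck. The full series means 120,000 points per nerve, so allow two to four months each by hand at your student's pace, less if seeded filling works well. If you only need to know where each branch's fibers lie in the trunk, retrograde tracers are much quicker, but must be applied before fixation.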